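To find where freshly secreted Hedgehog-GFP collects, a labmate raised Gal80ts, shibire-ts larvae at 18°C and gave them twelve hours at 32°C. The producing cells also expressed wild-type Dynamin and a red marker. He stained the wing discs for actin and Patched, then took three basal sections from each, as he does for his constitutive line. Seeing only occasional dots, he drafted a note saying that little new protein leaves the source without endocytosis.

These sections cannot support that conclusion. His usual line has a gradient in place before Dynamin stops, and its basal signal may come from redistributed protein or greater total dose. When induction and block coincide, Hedgehog instead forms puncta with an apical bias and does not coat basal membranes. A nearly empty basal section is therefore compatible with plenty of protein outside the source.

He should reimage each disc from top to bottom at about 0.5 µm spacing, including the lumen, and inspect XZ projections before selecting planes. The apical bias has not been quantified, so these views are his check. He must also distinguish any expressing peripodial cells overhead.

Uninduced discs should set the detection thresholds, starting from a minimum particle volume of 0.03 µm³. He can then measure each particle's shortest three-dimensional distance to the red source and compare per-disc summaries with unblocked controls. Orthogonal views of actin and Patched will help separate surface puncta from endosomes.

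The revised note should describe where protein accumulates, since fixed images cannot establish its route.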